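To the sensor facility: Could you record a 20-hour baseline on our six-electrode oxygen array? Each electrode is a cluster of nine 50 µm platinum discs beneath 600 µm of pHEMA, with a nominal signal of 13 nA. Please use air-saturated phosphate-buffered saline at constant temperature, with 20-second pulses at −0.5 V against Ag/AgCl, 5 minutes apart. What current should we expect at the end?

Thanks for the details. Your request comes to 240 readings per electrode, and each is a small electrolysis carried out against the coating. Any method that disturbs its own sensing element can leave effects that outlast the pause between measurements. The baseline then records how often the device has been used, even when the sample never changes.

One might guess that use would weaken the signal, but this design gains current in protein-free solution. Intermediates of oxygen reduction may be changing the pHEMA, though this hasn't been established. At approximately 0.1% per pulse, we'd predict a gain of about a quarter, taking you from 13 nA to around 16 nA, with the six electrodes spreading apart. That is a rough interpolation for 5-minute pulsing. Such a trace could lead you to reject a sound array, or to believe that oxygen had risen.

Five minutes lets oxygen return, but a stable baseline also requires a low pulse total. We suggest one reading an hour, which should finish within about 3% of the starting value. You would sacrifice little, as the gel needs about 37 minutes to register 90% of a sudden change. If you want more points and can tolerate 5%, allow 50 pulses, one every 24 minutes. We would then verify that choice by running three electrodes at that interval and three hourly for the full 20 hours.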